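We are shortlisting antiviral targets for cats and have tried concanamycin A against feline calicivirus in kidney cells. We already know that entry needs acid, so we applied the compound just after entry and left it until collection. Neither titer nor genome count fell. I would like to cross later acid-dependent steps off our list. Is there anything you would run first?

Normal yields under continuous acidification blockade can conceal strong inhibition by the same dose begun during exponential growth. Nobody knows how common that is, so test it before dropping the target.

Locate the rise on a single-cycle curve. Begin treatment in separate wells at your original time and at closely spaced points from before the rise into the plateau. Use matched solvent additions, collect everything simultaneously, and compare log10(treated/control) for titer and genomes. Cross those steps off only if all values stay near zero and a pH probe confirms neutralization.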